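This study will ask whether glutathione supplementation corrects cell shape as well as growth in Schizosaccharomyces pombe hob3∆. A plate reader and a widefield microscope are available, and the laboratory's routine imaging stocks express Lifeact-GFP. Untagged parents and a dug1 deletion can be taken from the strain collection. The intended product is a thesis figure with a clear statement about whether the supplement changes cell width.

The primary analysis will use measured widths of untagged cells, with and without dug1. Glutathione narrows untagged hob3∆ dug1∆ cells to roughly wild-type width, whereas tagged cells show no visible change and cells retaining Dug1 do not narrow even when untagged. Inspecting our routine stocks could therefore give a false negative.

1. We will prepare untagged wild type, hob3∆ and hob3∆ dug1∆. Each will have its own untreated control, so that the substantial correction from the deletion alone is not credited to glutathione.

2. We will follow growth for 66 hours at 27°C across twofold dilutions from 10.7 mM glutathione. We expect the deletion to strengthen rescue around 1–3 mM.

3. For shape, we will grow three biological replicates in liquid EMM2, with and without 1 mM glutathione, for 16 hours at 30°C. After calcofluor staining, we will score width at the septum, septum shape and staining intensity separately.

4. Within each strain and replicate, rescue will be mean untreated width minus mean treated width. Wild type will show how complete the correction is.

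5. We will test breakdown products in liquid and on agar, with a known auxotroph as a positive control. Cysteine rescues this mutant's growth in liquid but fails on agar, as it does for some true auxotrophs, so a negative plate will not exclude nutrition.

6. Before making any shape claim from tagged cells, we will grow tagged and untagged double mutants together under both treatments and measure them identically. The reporter may mask rescue, or a response may merely be hard to see. We will estimate masking as untagged rescue minus tagged rescue, with a confidence interval, and try phalloidin on untagged cells if the reporter shifts the baseline or response.

The figure's conclusion will rest on untagged rescue, stated separately for each dug1 background.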